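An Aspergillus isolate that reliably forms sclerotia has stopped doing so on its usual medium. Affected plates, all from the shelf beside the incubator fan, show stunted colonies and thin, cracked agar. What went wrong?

The plates most likely dried out in the airflow from the fan. Thin, cracked agar means substantial water loss, which would both stunt growth and prevent sclerotia, so the isolate is probably fine.

Start again from your stock on fresh plates poured to 25 to 30 mL. Keep them dark and away from the fan in a loosely lidded box with a beaker of sterile water. Avoid airtight sealing, which can also suppress sclerotia. Weighing an uninoculated plate in each location over a few days will confirm the drying, and a thermometer will show whether that shelf also runs hot.

If the agar stays moist but sclerotia don't return in the usual time, check the medium batch and revive an early frozen stock, since repeated subculture can erode the trait.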